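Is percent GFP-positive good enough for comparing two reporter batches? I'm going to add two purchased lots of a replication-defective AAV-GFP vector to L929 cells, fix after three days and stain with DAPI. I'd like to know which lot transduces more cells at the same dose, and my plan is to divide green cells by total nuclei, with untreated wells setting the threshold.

GFP scoring can miss fused cells that show no green, as happens to an unmeasured extent in L929 cultures infected with the lytic, fusing virus MHV-A59-GFP. There it is worth also detecting syncytia from clustered nuclei. Your AAV vector neither fuses nor lyses cells, so it creates no syncytia to overlook, and a cluster detector would only find ordinary clumps. Set the threshold on untreated wells, image both lots with identical settings, and divide GFP-positive cells by total nuclei across replicate wells. Go ahead and compare the lots on that percentage.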